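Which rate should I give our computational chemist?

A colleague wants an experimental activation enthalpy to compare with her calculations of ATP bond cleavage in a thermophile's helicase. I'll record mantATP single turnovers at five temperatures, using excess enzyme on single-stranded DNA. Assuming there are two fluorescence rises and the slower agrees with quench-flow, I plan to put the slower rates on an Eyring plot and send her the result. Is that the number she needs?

It may describe a different event. When fast chemistry follows a slow protein rearrangement, product appears at the rearrangement's rate. Fluorescence and quench-flow could then agree at every temperature while your plot describes the rearrangement.

Before collecting the series, make sure the slow rate doesn't depend on enzyme concentration and that the phase occurs with single-isomer 3′-mant-2′-deoxyATP. A phosphate biosensor adds release timing, though another matching rate won't settle the order.

The test that matters most is substituting mantATPγS and confirming with quenched samples that essentially none is cleaved during the recording. Don't change fluorophores, since different labels can show different phases. RecD2 keeps its slow rise under this test, which places that step before cleavage. That the step also limits cleavage is inferred from similar rates.

If your rise persists, don't use it to benchmark bond breaking. If it disappears, cleavage remains possible but unproven, so send the value only as an apparent activation enthalpy for mantATP, with the step unidentified.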